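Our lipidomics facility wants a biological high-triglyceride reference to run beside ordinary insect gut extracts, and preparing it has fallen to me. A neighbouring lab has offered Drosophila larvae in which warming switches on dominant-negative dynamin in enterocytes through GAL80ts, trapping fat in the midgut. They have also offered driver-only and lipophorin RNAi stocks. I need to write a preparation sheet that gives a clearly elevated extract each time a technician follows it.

Fixing the harvest at about 6 hours after warming matters more than anything else on my sheet. A technician would reasonably leave the vials until the next day to get full expression. However, the droplets that appear by 3 hours and crowd the posterior midgut by 6 are strongly reduced by 24. My high reference could then contain no more triglyceride than an ordinary gut. Prolonged dynamin inhibition may stop lipid entering as well as leaving, although that is only a proposed explanation.

First I will check the timing here, since it rests on qualitative images of second instars and the true peak is unknown. Using our food and chosen stage, I will stain with Nile red at 0, 3, 6, 9, 12 and 24 hours, with driver-only animals warmed in parallel. The earliest time that matches the lipophorin RNAi guts goes on the sheet, with 6 hours as the default.

For production, larvae will stay at 18°C until almost ready, then go onto food already at about 29°C. I will space the transfers so that the last pool dissected has been warm no longer than the first.

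I cannot assign a concentration or fold increase from staining. Spare guts will go into a total triglyceride assay to set the amount of internal standard, and final values will be expressed relative to polar lipid.

Each batch will need stained siblings showing retention. If antibodies are available, I will also look for lipid transfer particle accumulating at enterocyte boundaries with lipophorin distribution unchanged. Under troubleshooting, I will write that few droplets call for earlier sampling before any longer incubation or rejection of the stock.

Lipophorin knockdown retains fat durably and could serve as a backup. Its block lasts much longer, so I would compare both species proportions and totals before substituting it.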